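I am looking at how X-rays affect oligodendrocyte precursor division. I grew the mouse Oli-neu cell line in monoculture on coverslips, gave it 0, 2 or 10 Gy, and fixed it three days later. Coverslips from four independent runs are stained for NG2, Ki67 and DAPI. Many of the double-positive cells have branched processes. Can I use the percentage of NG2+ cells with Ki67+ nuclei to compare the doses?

Counting NG2+/Ki67+ cells is the standard approach, and its weakness in irradiated brain is that dividing microglia can also be branched and NG2+. Brain sections therefore need Iba1 labeling to remove those cells from the precursor count. Your coverslips hold only an oligodendroglial cell line, so there are no microglia to remove, and your proposed readout is appropriate.

Choose fields by a fixed pattern, image them with identical settings, and score them blind to dose. Count the NG2+ cells with intact nuclei, then record how many of those nuclei contain Ki67. Calculate 100 × double-positive cells / all NG2+ cells. Average the coverslips for each dose within a run, and compare doses using the four runs as your replicates.

Report cells per unit area as well, because a percentage can conceal cell loss. Bear in mind that Ki67 does not prove a cell will complete division, particularly after irradiation. With that ordinary qualification, go ahead with the stains you have.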